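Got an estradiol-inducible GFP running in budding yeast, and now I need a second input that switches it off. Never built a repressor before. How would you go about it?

I'd use reverse TetR fused to the yeast corepressor Ssn6 (Cyc8) or Tup1, so that adding doxycycline switches GFP off. Ordinary TetR gives the opposite logic, repressing until you add the drug. Both recognise a long operator, which limits off-target repression. If your estradiol activator uses Zif268, as Z3EV does, don't reuse that domain for the repressor. Fused directly to a corepressor such as Tup1 it can all but stop growth, probably because its short site also occurs near genes the cells need.

Include a nuclear localisation signal and integrate one copy under a modest promoter such as RPL18B, since overexpressed corepressors can slow growth. Put two tet operators near the TATA box of your GFP promoter, leaving the TATA box and activator sites intact. Build two or three placements, and check that each still induces before adding the repressor.

Then test a grid of estradiol (0 to 100 nM) against doxycycline (0 to 10 µg/mL), ideally by flow cytometry, with no-repressor and no-GFP controls. Use a middling estradiol dose if full induction overwhelms repression. Existing GFP disappears mainly by dilution, so first add both drugs together and read after six hours. For shutoff experiments, keep cells growing overnight or destabilise the GFP.

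If you need shutoff within about an hour, put an auxin-inducible degron on GFP and express OsTIR1 instead. If you'd rather leave the promoter untouched or repress several genes, use inducible dCas9-Mxi1 and try three or four guides within 200 bp upstream of the transcription start.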